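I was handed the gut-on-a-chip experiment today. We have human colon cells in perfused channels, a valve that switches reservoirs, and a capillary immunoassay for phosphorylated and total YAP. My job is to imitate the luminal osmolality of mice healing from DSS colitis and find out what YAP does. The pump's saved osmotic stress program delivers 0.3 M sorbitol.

That program triples the rise I need, since the healing colon gains only about 100 mOsm/kg. I can't scale the answer down afterward, because the sign flips. From 0.2 M upward YAP phosphorylation climbs, whereas 0.1 M lowers it through OXSR1, apparently without NLK, and turns target genes on. I'll perfuse 0.1 M for 20 minutes against flow-matched controls, then measure the phospho-to-total ratio and CYR61 transcripts. Other groups' findings are mixed, so I'll also run channels spanning 0 to 0.4 M to locate any reversal on our chip.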